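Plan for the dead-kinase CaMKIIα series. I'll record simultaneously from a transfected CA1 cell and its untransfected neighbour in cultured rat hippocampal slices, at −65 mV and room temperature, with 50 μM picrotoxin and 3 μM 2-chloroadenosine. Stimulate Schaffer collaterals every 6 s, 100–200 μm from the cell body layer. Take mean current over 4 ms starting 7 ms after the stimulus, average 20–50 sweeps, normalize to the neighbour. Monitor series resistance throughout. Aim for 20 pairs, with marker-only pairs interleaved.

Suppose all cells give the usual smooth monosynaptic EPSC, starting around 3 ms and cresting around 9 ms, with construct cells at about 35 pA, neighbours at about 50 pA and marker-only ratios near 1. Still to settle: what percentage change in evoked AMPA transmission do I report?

Let's draw the EPSC and mark our window on it. The current starts at 3 ms and crests at 9 ms, so averaging from 7 to 11 ms brackets the peak. We get slightly less than the true peak amplitude, but with the same time course in both cells, that factor cancels. The window would mislead us only if the construct shifted the waveform appreciably, and here it doesn't.

Next we ask whether this is AMPA current. Picrotoxin blocks GABA-A responses, and at −65 mV in ordinary magnesium the slower NMDA current contributes little so early. The smooth monosynaptic shape also argues against recurrent activity entering the window.

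Could transfection or recording quality explain the gap? Either would have to cost the transfected cells nearly a third of their current. Our marker-only ratios near 1 argue against such an effect of the procedure, and series resistance monitoring would reveal a systematic mismatch that large.

So we take 35/50 = 0.70 and report about a 30% reduction in evoked AMPA receptor-mediated transmission relative to untransfected neighbours. We should describe the measure as mean EPSC amplitude 7–11 ms after stimulation, give the confidence interval from the pairs, and show the marker-only result alongside it.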